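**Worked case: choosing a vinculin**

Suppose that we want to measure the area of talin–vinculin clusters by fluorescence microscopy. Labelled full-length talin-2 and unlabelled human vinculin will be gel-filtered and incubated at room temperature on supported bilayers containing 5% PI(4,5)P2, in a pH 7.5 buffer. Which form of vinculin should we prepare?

Free dye could raise the background, but gel filtration removes it.

The task resembles those in which two locks guard one state, so that undoing either achieves little. With these proteins alone in solution, vinculin must engage closed talin, and needs both head–tail contacts disrupted by N773A/E775A plus K944Q/R945Q/K1061Q. The head pair alone fails.

That obstacle depends on nothing else opening talin. Here the PI(4,5)P2 membrane opens it, and the opened talin recruits ordinary vinculin.

The activating mutations are therefore unnecessary. Prepare full-length, wild-type vinculin, and add it with talin-2 to the bilayers, without crowder. Focus on the membrane surface, expect flat clusters rather than spherical droplets, and measure their area as planned.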